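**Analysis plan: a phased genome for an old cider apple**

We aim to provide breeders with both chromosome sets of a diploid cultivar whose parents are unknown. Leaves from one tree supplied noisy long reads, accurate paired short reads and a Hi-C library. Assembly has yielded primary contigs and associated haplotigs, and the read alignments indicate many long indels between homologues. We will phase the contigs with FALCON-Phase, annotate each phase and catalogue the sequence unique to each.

A hasty catalogue would understate how much the homologues differ and list genes as absent that the tree actually carries. FALCON-Phase normally cuts each haplotig down to its aligned span, so unalignable, haplotype-specific ends vanish at mincing. The loss can reach a few percent of the assembly. We will proceed as follows.

1. We will obtain a Merqury baseline from the short reads. Missing k-mers at half the homozygous depth represent missing heterozygous sequence. If they are plentiful, we will consider assembling the reads containing them with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. We will run purge_dups with cutoffs from our depth histogram, using short reads if their peaks are clearer. We will purge the resulting haplotigs again, rename them after their primaries, and record length and completeness.

3. **We will keep placed haplotigs whole, which matters most.** Unless a default run loses little, we will alter the coordinate-to-placement script to write haplotig start = 0 and end = full length. The alignment will still determine the position on the primary.

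4. After repeating placement and mincing, we will calculate loss as combined input length minus unplaced haplotig length minus minced length. Once this is small, we will map Hi-C reads and phase.

5. We will emit pseudohaplotypes for scaffolding and annotation. The catalogue will come from unzip-style haplotigs aligned to the phased primaries, because pseudohaplotypes substitute primary sequence wherever no haplotig exists.

6. We will rerun Merqury on the pooled phases, expecting almost no growth in missing heterozygous k-mers, and inspect each phase for duplicated k-mers and BUSCO genes.

Every reported gene absence will need support from read depth and reads spanning its breakpoints. The edit has been tested very narrowly, so our own checks will establish its benefit. Retained ends could still be misplaced or misphased.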